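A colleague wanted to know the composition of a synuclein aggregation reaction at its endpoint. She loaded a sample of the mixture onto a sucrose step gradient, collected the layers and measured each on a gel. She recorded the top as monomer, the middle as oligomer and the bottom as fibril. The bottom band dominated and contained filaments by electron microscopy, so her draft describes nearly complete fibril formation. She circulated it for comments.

Assigning species by layer is customary, but it can inflate fibrils, because dense oligomers also reach 50% sucrose. Seeing filaments does not establish their mass. She should first centrifuge the reaction in plain buffer (100,000g, 30 minutes), leaving those oligomers in solution, and measure the fraction remaining soluble, s. Fibrils account for 1 − s. She should then promptly fractionate that supernatant on 10–50% sucrose (113,000g, 4 hours). If a share m of the recovered protein tracks a monomer control, monomer is sm and oligomer is s(1 − m). Variants differ, so only measuring will show whether her conclusion changes.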